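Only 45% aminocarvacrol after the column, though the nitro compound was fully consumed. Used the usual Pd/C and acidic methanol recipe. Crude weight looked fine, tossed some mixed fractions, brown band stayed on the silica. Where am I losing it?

Most likely on the column. Aminocarvacrol is an electron-rich aminophenol that oxidizes readily on silica in air, which fits the brown band. The mixed fractions cost you some too.

Incomplete neutralization is the next possibility, since any remaining hydrochloride stays at the baseline. It also weighs about 22% more than the free base, so salt or solvent could have made the crude weight look good while hiding losses during extraction.

To tell these apart, run an NMR of the next crude with a weighed internal standard. A high assay puts the loss on the column, while a low one means checking the aqueous layer and washing the catalyst cake more thoroughly. A 2D TLC, with half an hour in air between runs, will show decomposition as spots off the diagonal.

Next time I'd skip the column and keep it as the salt. Use about 1.1 equivalents of HCl, filter under nitrogen without letting the catalyst dry, concentrate and triturate with ether or ethyl acetate. You can usually release the amine with base in the next reaction. If an impurity persists, check LCMS for a 3:1 isotope pair at +34 and +36, since ring chlorination is an outside possibility when electron-rich phenols are hydrogenated in HCl. If it's there, use acetic acid instead and add the HCl after filtering.

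If you need the free base, neutralize cold to pH 7 to 8 with bicarbonate and a pinch of dithionite, then extract promptly. Should it still need purifying, use a short, fast silica plug with 1% triethylamine in the eluent, and keep the mixed fractions.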